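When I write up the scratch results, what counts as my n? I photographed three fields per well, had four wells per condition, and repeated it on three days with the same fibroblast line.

Your n is 3, one for each day's independent experiment. Fields and wells are technical replicates, so counting them as 12 or 36 would overstate your certainty.

Average the three fields in each well, then the four wells, to get one value per condition per day. Analyse those with a paired t test for two conditions, or repeated measures ANOVA for more, matching by day. Use the actual closure values, since setting every control to 100% removes its variance.

Plot the three daily means, coloured by day, with the wells as faint points behind them. The legend could read, "n = 3 independent experiments using one fibroblast line, each with four wells per condition and three fields per well." Generalizing beyond that line would take cells from additional donors.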